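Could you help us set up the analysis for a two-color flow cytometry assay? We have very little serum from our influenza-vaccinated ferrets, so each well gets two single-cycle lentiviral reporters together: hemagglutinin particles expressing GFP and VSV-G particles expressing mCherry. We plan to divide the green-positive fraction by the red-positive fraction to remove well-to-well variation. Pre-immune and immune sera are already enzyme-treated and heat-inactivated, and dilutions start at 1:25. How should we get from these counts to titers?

Spend a little serum validating the red reporter first. Ferret sera can inhibit VSV-G nonspecifically, even after receptor-destroying enzyme and heating, and that will affect a cell count just as it affects luminescence. If red infection were halved, a true green infectivity of 40% would appear as 80%, hiding real neutralization. I would proceed as follows.

1. Ask your vector supplier for the mCherry reporter with RdPro, a modified feline RD114 envelope. It is the preferred starting point for ferrets, whereas VSV-G is reasonable for mouse samples.

2. Try each red candidate with your green target, using several pre-immune and immune sera. Keep the cells, backbone and treatment unchanged. Include uninfected wells and replicate wells without serum. Cover the full series, and do not save serum by omitting 1:25, where trouble is likeliest.

3. Examine the colors separately, because a ratio conceals which one moved. Count double-positive cells in both colors and stay within the assay's linear range. For each color, calculate 100 × (positive fraction with serum − uninfected background) / (positive fraction without serum − uninfected background).

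4. Approve a red reporter only if it stays close to 100% with no drift across dilutions. Use the spread of the serum-free wells to define "close."

5. Diagnose any losses. If VSV-G declines, RdPro holds and pre-immune serum spares green, the problem probably belongs to VSV-G alone. If both red candidates decline, check viability and general inhibition. If pre-immune serum lowers green, look into remaining inhibitors or past influenza exposure.

6. With an approved standard, calculate 100 × green percent infectivity / red percent infectivity, and fit the dilution giving 50%. If your only standard is inhibited VSV-G, fit the green values from step 3 directly and compare them with matched pre-immune curves.

7. Fix your expected curves and quality limits after this trial, and recheck them for new serum sources or treatments.

This advice rests on limited observations, and the mechanism and extent of the inhibition are unclear. If VSV-G proves flat with your sera, you can keep it.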